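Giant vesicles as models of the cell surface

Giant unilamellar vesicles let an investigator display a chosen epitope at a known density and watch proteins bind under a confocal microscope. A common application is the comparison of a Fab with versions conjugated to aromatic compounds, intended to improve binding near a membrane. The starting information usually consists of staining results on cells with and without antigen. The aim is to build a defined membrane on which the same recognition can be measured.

Most investigators begin by copying the outer leaflet's lipids, trusting tight packing to exclude stray protein. Yet conjugates that ignore antigen-negative cells can bind such vesicles without any epitope. Cholesterol and phosphatidylethanolamine increase this binding, while sphingomyelin and phosphatidylserine reduce it. What the model lacks is probably the glycocalyx.

Keep the realistic lipids and add a polymer layer. A useful default is 38.8% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% DSPE-PEG2000 by moles. Because these amounts derive from a single Fab, titrate PEG-lipid from 0 to 5 mol% for every mixture. Expose peptide-free vesicles to the stickiest conjugate at working concentration, and calculate equatorial intensity divided by background for at least 20 per condition. Select the lowest level that matches unmodified protein.

Next, add anchored epitope to the lipids in solvent, at one peptide per 250 lipids, and electroform. Only these vesicles should stain, while peptide-free and alanine-mutant controls stay dark. This restores cell-like specificity without guaranteeing cell-like affinity. Leave PEG out when intrinsic lipid affinity is the quantity sought.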